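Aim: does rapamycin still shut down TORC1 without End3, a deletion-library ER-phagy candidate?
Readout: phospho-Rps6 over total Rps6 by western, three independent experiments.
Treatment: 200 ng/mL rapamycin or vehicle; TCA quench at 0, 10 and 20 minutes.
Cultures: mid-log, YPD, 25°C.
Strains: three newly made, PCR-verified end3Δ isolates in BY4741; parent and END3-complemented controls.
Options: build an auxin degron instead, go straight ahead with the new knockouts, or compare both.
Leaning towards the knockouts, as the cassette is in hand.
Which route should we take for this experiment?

A degron earns its construction time when a gene is essential, or when prolonged absence obscures the immediate effect of losing the protein. Here the candidate came from a deletion library, and the question is whether cells lacking End3 still respond to rapamycin. A deletion matches that question directly. A degron could leave enough protein to function, making a normal response harder to interpret, and it would add auxin, which can itself affect TORC1 in yeast.

The usual concern with an endocytosis mutant is that poor growth selects for suppressors. An old library stock has had many opportunities to acquire them, but these will be three fresh, verified isolates, unlikely all to carry the same secondary change. Complementation will show whether any difference follows END3. Temperature sensitivity is another concern, and growth at 25°C keeps that stress low.

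I also need the assay's assumptions to hold in the mutant. Rps6 phosphorylation reports TORC1 activity in growing, well-fed yeast, where the starting signal is high enough to fall visibly. Mid-log cultures in YPD provide those conditions, and the zero-time and vehicle samples will reveal any shift in the mutant's baseline. Total Rps6 accounts for altered ribosome content, while TCA stops phosphorylation from changing during harvest. TORC2 can contribute to Rps6 phosphorylation, but it is not acutely inhibited by rapamycin, so a drop within 20 minutes still points to TORC1.

Could defective endocytosis keep the drug out? Rapamycin is membrane-permeant, and 200 ng/mL is a strongly inhibitory dose, so I don't expect that. Sampling at both 10 and 20 minutes also gives some view of a delayed response. If phosphorylation falls as it does in the parent, the question is answered for this output. If it persists and complementation restores the drop, there is a phenotype whose mechanism can be pursued afterwards. Neither reading needs a degron alongside it.

I would go straight ahead with the new knockouts, using the cassette in hand and the design as written.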